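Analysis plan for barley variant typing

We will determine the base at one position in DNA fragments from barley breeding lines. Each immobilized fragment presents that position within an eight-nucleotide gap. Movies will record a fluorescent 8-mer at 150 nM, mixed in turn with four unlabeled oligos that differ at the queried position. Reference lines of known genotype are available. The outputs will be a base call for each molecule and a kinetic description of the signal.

Dwell time will be estimated separately in every condition. A matched oligo can cut probe binding short even without a toehold, so a model limited to occupation of vacant gaps could overestimate dwells and misattribute the lost signal.

On reference DNA, matched and single-mismatch oligos will each be run at 0, 150, 300, 450 and 600 nM. Where dwell distributions require two exponentials, the mean will be τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ denoting component populations. We will provisionally fit 1/τ = 1/τ₀ + kC against concentration C. Because shortening is not seen consistently across laboratories, flat dwells will return us to a blocking model.

Event frequency will be reported alongside dwell time. Shorter exposures will test for missed events, and a closing probe-only movie will test for site loss.

We will adopt the concentration that best separates matched from mismatched oligos in localizations per molecule, which reflect both frequency and duration. After excluding poorly sampled molecules, we will call the base that pairs with the oligo yielding the fewest localizations, and verify calls against the reference lines.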